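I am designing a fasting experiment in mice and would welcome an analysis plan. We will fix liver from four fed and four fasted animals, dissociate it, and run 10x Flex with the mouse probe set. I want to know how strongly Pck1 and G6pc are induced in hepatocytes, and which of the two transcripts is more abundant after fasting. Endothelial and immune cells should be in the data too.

Look at the separate probes before interpreting either gene. In human pancreatic organoid cultures and co-cultures measured with the Human Transcriptome Probe Set v1.1.0, one probe can deliver nearly a gene's entire count, unnoticed in the default sum. Whether this extends to mouse liver and its probe set is unsettled, so check for it.

Take the raw probe-by-barcode matrix and, provided both genes are well detected, pool each probe by cell type and mouse. Keep the endothelial and immune cells as expected negatives. Compare the probes' totals, followed by their normalized fasted-to-fed ratios in hepatocytes.

Matching ratios mean you can report induction from the sums, as a constant detection factor cancels. Turn to another assay if the ratios disagree beyond the scatter among mice, if weak probes have too few counts to judge, or if the negative cells clearly exceed ambient background. Your abundance question needs independent measurement regardless, since balanced or filtered probes can still detect two genes unequally.

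Filtering is an optional alternative, with no demonstrated accuracy advantage. Compute each probe's mean raw count across all cells, including zeros. Discard those under 20% of the top mean for their gene, average the survivors in each cell, and normalize. Roughly 30% of probes go in the human cultures, perhaps partly through noise in scarcely detected genes, and your fraction may differ. Compare the retained lists across runs and try a common list first if they vary. The averages are fractional, so give sums to models requiring integers.

Then rerun the fasting comparison with sums and inspect the probes behind any changed conclusion. Matching results do not vindicate a dominant probe, which drives both. Nor do these checks tell you whether an imbalance comes from efficiency, isoforms or cross-binding, so filtering could discard real signal.

Use sums for induction where the probes agree, and reserve hepatocyte RNA for digital PCR to rank the genes.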